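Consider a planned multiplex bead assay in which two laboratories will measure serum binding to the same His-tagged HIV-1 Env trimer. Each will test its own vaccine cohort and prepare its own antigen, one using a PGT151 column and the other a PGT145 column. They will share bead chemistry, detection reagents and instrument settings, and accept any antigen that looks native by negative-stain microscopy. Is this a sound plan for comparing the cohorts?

Binding to an Env trimer can depend on the antibody that purified it, even at epitopes distant from that antibody's site and in preparations that look fully native. Putting the trimer on beads does not undo this. The plan therefore confounds cohort with column, and the laboratories should agree on one column, ideally sharing aliquots of one lot.

To choose it, one laboratory splits a small harvest between the columns and applies identical elution and size exclusion. It then titrates PGT151, PGT145 and monoclonal antibodies to the epitopes of interest in a replicated tag-capture ELISA at equal loading. Each epitope must be measured, since the direction of a shift cannot be borrowed from another strain.

Differences are confirmed with a second harvest and surface plasmon resonance. For this, trimer is eluted with 3 M MgCl2, passed through size exclusion and captured by its His tag to about 250 response units. IgG against each epitope cluster is injected at 500 nM, allowing 300 s for association and 600 s for dissociation. The run exposes differences in binding level and dissociation, but consumes extra trimer and leaves the bias in place.

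Glycans may underlie such differences, though a long-lived conformation is also possible. Where a glycan comparison is wanted, about 50 μg of each preparation goes to site-specific LC-MS, because a global profile can hide sites that move the opposite way. A glycosidase-based method can supply the glycan class at some sites otherwise missed.

If the panel matches, yield and cost settle the choice. If it differs and only certain epitopes matter, the column that best preserves them is preferred. For broad serum coverage, a reasonable first attempt is a mixture of preparations, or a less selective column such as 2G12 followed by size exclusion, although 2G12 favors its own epitope. Whichever is chosen, both cohorts should be tested on that same antigen.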